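A total overstates an ingredient whenever other things count toward it. I've been reading about seaweed extracts, where calcium precipitates the gelling polymer alginate together with other material. Weighing the pellet flatters the yield, and it takes sugar and ash analysis to reveal the contents.

Likewise, ordinary antibody assays for the blood protein ANGPTL3 count both active three-chain assemblies and apparently inactive single chains. Estimating the active pool requires an assay that ignores lone chains.

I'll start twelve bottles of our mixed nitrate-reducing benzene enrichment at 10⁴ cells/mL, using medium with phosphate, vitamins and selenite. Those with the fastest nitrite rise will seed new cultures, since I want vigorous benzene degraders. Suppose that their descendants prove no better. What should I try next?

My ranking would rest on a product that many organisms make, so its leaders needn't contain much of what I want. Nitrite corresponds to the pellet or antibody signal, and organisms using other electron donors supply the excess. I could be propagating bystanders and discarding degraders.

I'd change the measurement before changing the medium. In such dilute cultures, growth and roughly 0.5 mM nitrite can precede any benzene use, probably fuelled by vitamins. Benzene consumption comes with slower nitrite accumulation. I'll therefore follow benzene by gas chromatography in every bottle, include uninoculated and benzene-free controls, and transfer from bottles with confirmed loss.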